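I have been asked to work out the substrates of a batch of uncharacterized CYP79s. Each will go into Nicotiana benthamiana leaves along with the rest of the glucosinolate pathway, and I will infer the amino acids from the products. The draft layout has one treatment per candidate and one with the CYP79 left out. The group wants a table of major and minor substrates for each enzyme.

The minor substrates will be the hard part. Leaves without a CYP79 make some benzyl and sometimes 2-methylpropyl glucosinolate. I could deduct that, but an active CYP79 can make the host's share vanish, so I might be deducting the candidate's own product. Large peaks will hardly be affected, but small ones could be erased.

I therefore need more controls, at identical strain doses: CYP79D2 for the benzyl background and CYP79A2 for the 2-methylpropyl background. The evidence for suppression is slim, and these will show whether it happens in my plants. I won't deduct them either, since a feeble candidate may suppress less.

My table will show measured values, both kinds of control and detection limits. Anything significantly above the no-CYP79 level supports substrate use. Anything level with it stays unresolved, and I will follow it up by giving microsomes that single amino acid and looking for the oxime.

Before ranking anything, I will run both the aliphatic and aromatic core sets, because each profile partly reflects the genes expressed alongside the enzyme.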